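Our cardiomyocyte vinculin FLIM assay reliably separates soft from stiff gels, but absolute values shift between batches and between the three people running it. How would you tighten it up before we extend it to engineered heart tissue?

I'd run the same controls in every batch and report relative tension as the FRET efficiency difference from that batch's tailless control. Include donor-only cells, and keep soft and stiff gels as your standard response. Since those already separate reliably, you probably have offsets on a sound assay.

To locate them, have all three people analyse one dataset, then image the same dish, then prepare cells from one batch. That separates analysis, acquisition and preparation in about a week.

Analysis is usually the cheapest fix: use one script with automatic masks, a fixed fit model and a minimum photon count. For acquisition, warm up for an hour, measure the instrument response and a reference dye daily, and fix the count rate, medium and temperature at 37 °C. For the cells, standardise differentiation age, purity, days after plating and expression range, and check each gel batch's stiffness. Control beating too, by pacing at 1 to 2 Hz for a cycle average or gating acquisition if you need systole and diastole separately.

Treat each differentiation as a replicate, use at least three, and set acceptance limits from your controls.

In engineered tissue, depth, matrix autofluorescence and motion add new offsets, so pilot with unlabelled, donor-only and tailless tissues at matched depths. If unlabelled tissue shows a fast decay, fix that component's lifetime from a whole-field fit and exclude it from the reported lifetime. Confirm that relaxation lowers tension, using para-aminoblebbistatin because ordinary blebbistatin fluoresces and is phototoxic under blue light. Truncated controls occasionally misrepresent zero force, so check that tailless localises like the sensor, stays steady across gels and tissue regions, and has a shorter lifetime that the relaxed sensor approaches. Otherwise, compare the sensor with its own relaxed state.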